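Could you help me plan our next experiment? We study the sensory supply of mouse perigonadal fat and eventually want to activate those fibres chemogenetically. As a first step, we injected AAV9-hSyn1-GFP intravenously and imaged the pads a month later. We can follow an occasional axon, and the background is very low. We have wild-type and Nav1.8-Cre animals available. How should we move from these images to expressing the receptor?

Images like yours arise only from neurons that both take up the vector and activate its promoter, so a sparse picture may omit most of the network. In inguinal fat, systemic AAV9-hSyn1 can miss CGRP and tyrosine hydroxylase (TH) axons even though synapsin is widespread, and anti-GFP cannot restore them. A receptor delivered likewise might never reach your targets. Results differ among groups and may not carry over to your depot, so test this first.

1. Stain your existing pads for GFP, CGRP and TH, and calculate the labelled share of each class.
2. If coverage is poor, give wild-type mice 1e12 vector genomes of AAV9-EF1α-GFP retro-orbitally and repeat the staining after four weeks. In inguinal fat, EF1α reaches both classes with less off-target signal than CAG.
3. Obtain sensory specificity with a Cre-dependent EF1α receptor construct in Nav1.8-Cre mice. About 3e11 vector genomes of PHP.S injected into the pad should limit spread, but plan for partial coverage, perhaps a third of the targeted axonal area.
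4. Include Cre-negative animals and inspect adipocytes for leakage before interpreting any physiology.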